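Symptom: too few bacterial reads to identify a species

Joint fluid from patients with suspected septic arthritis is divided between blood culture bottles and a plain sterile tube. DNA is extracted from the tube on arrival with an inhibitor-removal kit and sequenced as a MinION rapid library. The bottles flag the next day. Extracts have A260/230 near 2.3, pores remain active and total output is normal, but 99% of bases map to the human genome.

Such data arise when an inflamed joint fills with white cells, each holding over a thousand times as much DNA as a bacterium. Sequencing total DNA reflects that imbalance.

Host depletion is a poor bargain when DNA comes from flagged broth. There, microbes already dominate, the gain is only about 1.6-fold, and impure extracts can cost the run. This DNA, however, came from the plain tube and was never enriched by culture. With a host fraction h of 0.99, the maximum gain, 1/(1−h), is 100-fold. Deplete as usual.

1. Treat fresh fluid with a selective host lysis and nuclease method suited to the specimen, alongside a negative control.
2. Remove or inactivate the nuclease as directed, then lyse the microbes and purify their DNA.
3. Check concentration by fluorometry, assess purity, and use a low-input library kit if needed.
4. Sequence, filter out the remaining human reads, and compare the identification with culture.

Expect less than the theoretical gain, and judge the fix by microbial bases per hour.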